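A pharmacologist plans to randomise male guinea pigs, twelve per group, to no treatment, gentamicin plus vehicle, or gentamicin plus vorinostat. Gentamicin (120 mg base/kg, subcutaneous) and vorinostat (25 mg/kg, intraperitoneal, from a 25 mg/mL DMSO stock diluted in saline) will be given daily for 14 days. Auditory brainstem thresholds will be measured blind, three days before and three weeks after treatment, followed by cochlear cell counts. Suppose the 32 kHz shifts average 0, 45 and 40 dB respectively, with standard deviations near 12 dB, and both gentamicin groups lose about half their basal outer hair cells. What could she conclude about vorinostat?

The solvent deserves a look first, because this stock delivers 1 mL/kg of DMSO, about 1.1 g/kg daily. DMSO scavenges radicals and affects membranes, so it could conceivably lessen or worsen gentamicin injury. However, provided the vehicle group gets the same amount, any such effect is shared by the two groups you are comparing. To hide a large benefit, it would have to either prevent most of the damage itself or specifically cancel vorinostat's action. The vehicle animals still lose 45 dB and half their basal outer hair cells, so there is plenty left to rescue, and there is no particular reason to expect cancellation.

You might also wonder whether the injury is so severe that it hides a difference. With half the basal outer hair cells surviving and thresholds still varying by 12 dB, a hard ceiling seems unlikely. The cell counts also agree with the hearing results, and three weeks of recovery should leave mainly permanent loss.

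What limits the conclusion is precision. With twelve animals per group, the 5 dB difference has a standard error of about 4.9 dB. The 95% confidence interval therefore runs from roughly 5 dB worse to 15 dB better with vorinostat, with p around 0.3.

She can conclude that gentamicin produced substantial damage and that vorinostat, at 25 mg/kg daily by this route, gave no detectable protection of 32 kHz hearing or basal outer hair cells. Protection greater than about 15 dB, a third of the loss, is unlikely, while a modest benefit remains possible. That is a sound negative result for this regimen. To extend it to HDAC inhibition generally, she would need to show that the drug reached its target, for example by measuring cochlear histone acetylation.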